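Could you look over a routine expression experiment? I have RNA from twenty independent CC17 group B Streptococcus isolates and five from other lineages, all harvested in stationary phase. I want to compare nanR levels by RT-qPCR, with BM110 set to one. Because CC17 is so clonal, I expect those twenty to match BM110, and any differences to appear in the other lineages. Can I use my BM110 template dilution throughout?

Expect the reverse: roughly eighteen of your CC17 isolates should be above BM110, while noncarriers from any lineage should resemble it. Around nine in ten CC17 isolates have the restriction-modification system SagCOH1II, whose methylation increases nanR transcription. BM110 is missing it, which explains both its easy transformation and its low expression. Clonality only tells you about the core genome.

1. Screen all twenty-five by PCR, or check assemblies for intact genes.
2. Verify activity with an enzyme that cannot cut the methylated site. Only noncarrier DNA should be digested.
3. Confirm that the motif is present just upstream of nanR.
4. Titrate cDNA from a carrier and from BM110 before choosing dilutions. Each doubling of transcript brings Cq forward one cycle at full efficiency.
5. Keep that pair in all runs, and analyze carriers against noncarriers, using one normalized value per isolate.

You can still set BM110 to one, provided you label it a noncarrier baseline. Little is known about naturally negative CC17 isolates, so check that yours really group with it.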